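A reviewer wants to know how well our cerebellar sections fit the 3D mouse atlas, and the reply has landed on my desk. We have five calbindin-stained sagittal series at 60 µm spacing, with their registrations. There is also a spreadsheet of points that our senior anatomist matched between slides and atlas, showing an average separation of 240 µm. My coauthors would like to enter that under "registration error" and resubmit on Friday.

Entering 240 µm under that heading would attribute the whole distance to the software, when most of it might be the anatomist's. He could be clicking the right fissure several sections too far lateral, and would quite possibly do so again if I requested repeats. Human error can exceed algorithm error severalfold, although there is too little evidence to assume any ratio for us. I have to measure ours on sections whose true placement I know.

1. I'll get about 20 widely distributed 3D atlas landmarks from him, calling each a.
2. I'll generate 60 µm sections from the atlas at our usual obliquity, leaving out incomplete ones at the ends.
3. I'll jitter each randomly, trying limits of 2.5° and 10 pixels and adjusting to resemble our slides, then apply warps from our real registrations and modify the contrast. The recorded transforms define the true section-to-atlas mapping G.
4. I'll locate each landmark's true point s on its nearest section and check that |G(s) − a| is at most 30 µm.
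5. I'll obtain the estimate T using the manuscript's settings, letting the software search for cutting angle and planes.
6. He'll place marks h on the unregistered synthetic series and several real ones, deciding on sections himself without access to transforms or outcomes.
7. I'll compute three 3D distances, times voxel size: |G(h) − a| for him, |T(s) − G(s)| for the software, and |T(h) − a| for both together.

The reviewer will see all three distributions alongside each real brain's distances, relabelled as combined error. Should the real distances resemble his own error, I'll say that our evaluation has probably hit the annotator's limit. Should they greatly exceed it, I'll search the overlays for failed alignment or ambiguous folia. Taking his error away from 240 µm is tempting, but that difference is noisy and spans different conditions.

The reply must also admit that synthetic sections favour the software, because they are intact, match the atlas and carry warps it can represent.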